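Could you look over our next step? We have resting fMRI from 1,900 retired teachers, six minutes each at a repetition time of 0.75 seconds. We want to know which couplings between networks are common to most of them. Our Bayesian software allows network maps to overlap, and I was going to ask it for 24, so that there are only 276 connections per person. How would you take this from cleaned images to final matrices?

The biggest improvement will come from raising that number. In stochastic PROFUMO (sPROFUMO), expect 100–150 modes to give sparser matrices that agree much better between teachers, even at six minutes. With 24, separate signals probably get lumped together, creating false edges. Bigger fits give those signals their own overlapping modes while preserving the broad networks.

1. Smooth to about 5 mm FWHM, evenly across cortex and subcortex, and skip subject-level SVD reduction. Run sPROFUMO on everyone at 24, 100 and 150 modes.
2. Correlate individual maps with group maps. Below 0.1, suspect noise. Above 0.99, suspect reversion to the prior.
3. Count modes that are neither empty nor artefactual, for the group and for individuals. This is essential, because classic PROFUMO can discard all but roughly 40, and upgrading alone may not prevent that.
4. Match maps one to one with the 24-mode reference. Keep the matched primary modes, the remaining secondary modes and all their edges.
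5. Compute Tikhonov-regularised partial correlations, starting at 0.01. Take z = atanh(r), then correlate upper triangles between teachers.
6. Look for lumping. Weight each person's data by a coarse map, reduce to five components by subject and then group PCA, and run temporal ICA on the concatenated time courses. Find each component's best-correlated mode across fits. Expect mostly larger-fit matches, though that fit also offers more candidates.
7. Repeat after regressing out the other coarse time courses. A swing toward the coarse fit suggests that secondary modes carry activity shared between networks.
8. Pick the dimensionality that best predicts, under cross-validation, a trait you will not otherwise analyse.
9. Rebuild the matrices from time courses regressed without the group prior, and check that split halves still identify individuals. How much agreement comes from that prior is unsettled.

This advice may not transfer to small cohorts, spatial ICA, hard parcellations or more than 150 modes.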